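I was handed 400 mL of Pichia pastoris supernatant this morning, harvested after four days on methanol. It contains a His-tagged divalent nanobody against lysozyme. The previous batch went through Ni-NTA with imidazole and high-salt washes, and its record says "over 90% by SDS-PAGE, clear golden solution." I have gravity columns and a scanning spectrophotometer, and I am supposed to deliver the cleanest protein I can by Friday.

The word "golden" matters, because a nanobody has no visible chromophore. In methanol-induced Pichia medium, the likely cause is pigment attached to the protein itself. The gel would miss it, and repeating the old washes would carry it through again.

Anion exchange and ammonium sulfate are unlikely to help, and charcoal could cost me most of the batch. I need to wash the nanobody on the resin with lauryldimethylamine N-oxide (LDAO). I cannot just borrow any detergent, since Triton X-100 does nothing to this color and Empigen does little.

I will make a base of 20 mM Tris and 150 mM NaCl at pH 8.0, then work in this order.

1. I will dialyze the supernatant against PBS so that it binds well, and apply it to Ni-NTA.
2. I will run 20 column volumes (CV) of base plus 20 mM imidazole.
3. **I will release the pigment with 20 CV of base plus 1% LDAO.**
4. **I will flush out the detergent with 30 CV of base.**
5. I will elute in base plus 300 mM imidazole.

I expect little loss, but the method rests on a few related constructs. I will therefore start with two small aliquots, leaving LDAO out of one, and scan both at the same protein concentration with elution buffer as the blank. Pigment will show as a wide peak near 400 nm. I want a colorless sample with no signal from 350 to 500 nm. If the control already meets that standard, I can skip the detergent.

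I will also run the LDAO wash on a gel and compare lysozyme binding between eluates. Should binding suffer, I will try 0.1–0.5% LDAO and scan again, as weaker washes may not work. My fallbacks are hydrophobic interaction chromatography or, if the nanobody tolerates a pH below its isoelectric point, cation exchange. Finally, I will measure residual LDAO if the recipient's assay is sensitive to it.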